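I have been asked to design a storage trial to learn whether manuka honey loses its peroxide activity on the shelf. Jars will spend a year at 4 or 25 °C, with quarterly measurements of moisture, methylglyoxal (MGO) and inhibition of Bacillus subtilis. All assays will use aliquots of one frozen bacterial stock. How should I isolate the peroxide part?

The obvious worry is that the strain will drift over a year, but the single frozen stock handles that.

What concerns me is defining an activity as whatever a neutraliser takes away. Any second agent it disarms gets counted under the first one's name. TPEN, used to remove zinc from cells, also captures copper, so copper's effects can be credited to zinc.

I would reach for catalase, which can also reduce inhibition by MGO itself. My peroxide figure could therefore run high, and changes in MGO during storage could hide or mimic a loss.

At every sampling, then, I will make artificial honey matched to each jar's current MGO. Both get the same dilutions, starting at 1–4% w/v, with and without catalase. These doses mainly lengthen lag, so I will compare delays from 24-hour curves. I will plot the hours that catalase recovers in the jar's honey, both before and after deducting those recovered in its match, as rough limits. Then I will check any trend against directly measured peroxide production.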